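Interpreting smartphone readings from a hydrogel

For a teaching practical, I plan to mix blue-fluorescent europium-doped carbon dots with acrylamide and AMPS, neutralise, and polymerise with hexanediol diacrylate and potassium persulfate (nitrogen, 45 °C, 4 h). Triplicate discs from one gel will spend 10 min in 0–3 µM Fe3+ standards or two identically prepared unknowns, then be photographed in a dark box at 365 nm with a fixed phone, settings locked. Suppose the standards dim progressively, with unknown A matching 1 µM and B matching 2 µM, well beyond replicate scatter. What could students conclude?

Let's start with what the phone records, which is blue light from dots that survived polymerisation. Persulfate radicals could dim them or shift their colour, but we cut every disc from one gel, so standards and unknowns share that change. It would matter if it destroyed the iron response, and our progressively dimming standards show that it hasn't.

Could something else dim the discs? An AMPS gel swells, spreading out the dots, but our zero standard soaks for the same ten minutes. With the same solution background, an iron-free unknown should look like that blank. Another quencher or a different acidity could imitate iron in a natural sample, but we have little reason to expect either in identically prepared teaching unknowns.

So students can conclude that A contains about 1 µM Fe3+ and B about 2 µM, roughly twice as much, in the solutions tested. We get that ratio by matching each to the standards, so neither the quenching nor the phone's response needs to be linear. The calibration applies to this gel, soaking time and camera setup.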